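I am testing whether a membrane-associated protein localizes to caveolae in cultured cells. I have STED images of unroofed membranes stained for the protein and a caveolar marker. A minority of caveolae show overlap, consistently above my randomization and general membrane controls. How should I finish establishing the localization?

Add clathrin as a third color in the same sample, then score each caveola for your protein and its distance from clathrin. Coated structures frequently neighbor caveolae, so their proteins can appear caveolar and pass both your controls. Even the percentage cannot help, since such bystanders and real partners can each mark about one caveola in five.

Look for enrichment that survives more than roughly 100–150 nm from clathrin edges. That distance is a reasoned guess, so test others. If overlap occurs only beside clathrin, the localization remains unproven.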